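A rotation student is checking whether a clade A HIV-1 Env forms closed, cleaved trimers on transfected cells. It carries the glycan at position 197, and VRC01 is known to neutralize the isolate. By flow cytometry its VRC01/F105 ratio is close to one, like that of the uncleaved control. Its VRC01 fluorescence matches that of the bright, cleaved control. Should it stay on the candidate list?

A hasty verdict of "uncleaved" would overlook that open trimers also bind F105, although either state disqualifies this candidate.

Each mock-subtracted signal is roughly surface Env multiplied by binding per Env. Dividing VRC01 by F105 therefore cancels abundance. This fails when shielding of the CD4 binding site pushes both signals toward background, which can happen despite neutralization. PGT151 and F105 must then be judged separately against 2G12 or PGT121.

Here VRC01 is bright, so a ratio near one means that F105 is bright too. Trust the ordinary ratio and drop the candidate.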